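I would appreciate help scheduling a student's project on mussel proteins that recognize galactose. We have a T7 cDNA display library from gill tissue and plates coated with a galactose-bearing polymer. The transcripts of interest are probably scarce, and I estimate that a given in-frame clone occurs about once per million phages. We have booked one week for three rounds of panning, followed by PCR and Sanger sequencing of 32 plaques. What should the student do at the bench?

First, extend the booking to cover eight rounds, and expect useful plaques from about round five.

Net enrichment on immobilized sugars can be as modest as 10- to 15-fold a round, possibly because binding is weak and recombinant phages grow slowly. Your schedule would leave a one-in-a-million clone at about 0.1–0.3%. A sample of 32 plaques would miss it roughly nine times in ten, or more often.

Have the student work out rounds = log(target odds / starting odds) / log(E). Odds are the clone's fraction divided by one minus that fraction, and E is enrichment across a whole round, growth included. For a 10% target and E = 10, this gives log(0.111/0.000001)/log(10), or about five. A clone a hundred times scarcer needs seven.

Treat E as provisional, because support for that range is narrow. The student should seed insertless phage with a known galactose binder at several dilutions, down to the lowest abundance you care about, and score successive rounds by plaque PCR.

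For the library itself, apply about 3,000 copies of each clone and leave the first plate overnight at 4°C. Later plates need two hours at 37°C. Block two rounds with 3% BSA, the next two with 5% skim milk, and keep alternating. After binding, give six washes containing Tween and three lacking it. Elute for an hour at 37°C with galactose, trying 100 mM initially. Reserve a little for titering, amplify everything else, and store some of each lysate.

Success will appear as repeated PCR band sizes that prove to be the same sequence. Neither a flat titer nor an early lack of repeats is grounds for quitting. Finish by purifying the recurring proteins and checking binding and specificity on a glycan array. Expect only a few candidates, since lectin clones that compete poorly will be lost however long you continue.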